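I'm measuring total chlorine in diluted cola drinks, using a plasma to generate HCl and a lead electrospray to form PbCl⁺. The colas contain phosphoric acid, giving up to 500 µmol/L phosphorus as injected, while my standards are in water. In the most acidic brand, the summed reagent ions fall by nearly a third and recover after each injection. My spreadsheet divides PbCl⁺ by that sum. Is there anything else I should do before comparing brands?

Take that division out, because it could make your most acidic cola read roughly 30% high. Phosphoric acid turns the ions you monitor into PbH₂PO₄⁺, which probably continues to make PbCl⁺ from HCl, somewhat less efficiently. Expect to lose only about a tenth of the chlorine signal when nearly a third of the reagent signal disappears. This tolerance depends on lead's selectivity for chloride, for which aqueous formation constants are a useful guide, so do not expect it with barium.

Prepare one chlorine concentration with several phosphoric acid levels from zero to 500 µmol/L. At each level, divide the blank-subtracted PbCl⁺ response by the phosphorus-free response to get S. Then divide each cola's blank-corrected, unnormalized result by the S for its phosphorus level.

The explanation is inferred, and the expected size comes from simple solutions, while your drinks also contain sweeteners and coloring. Spike each brand with known chlorine and check recovery before ranking them. If recovery is poor, use standard additions in that drink.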